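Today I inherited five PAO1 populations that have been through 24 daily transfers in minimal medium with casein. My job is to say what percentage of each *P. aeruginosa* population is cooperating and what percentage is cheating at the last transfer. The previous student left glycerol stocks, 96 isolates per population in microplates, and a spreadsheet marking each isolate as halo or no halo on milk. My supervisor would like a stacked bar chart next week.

Those halos formed where LasB cut up milk protein. They tell me little about PaAP, the aminopeptidase also needed on casein. Since rpoS mutants clear milk while freeloading on PaAP, up to a quarter of a bar could be mislabeled.

I'll replicate every isolate onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) for 24 hours at 37°C, calling faint growth negative. Alongside go fresh milk plates (18 hours) and 0.1% adenosine M9 plates (48 hours), all with wild-type, lasR and rpoS controls.

Only triple positives enter my cooperator segment. My cheaters are halo formers that fail NAG, plus anything failing both milk and adenosine. Isolates failing just adenosine get an intermediate segment, and oddities get repeated.

This screen has thin support and can miss partial mutants, so I'll check my cooperators too. Representatives of each class will get liquid NAG tests and sequencing of rpoS, lasR and psdR. A true cheater should struggle alone on casein but outgrow a psdR-matched cooperator over 24 hours when marked and started at 1:99.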